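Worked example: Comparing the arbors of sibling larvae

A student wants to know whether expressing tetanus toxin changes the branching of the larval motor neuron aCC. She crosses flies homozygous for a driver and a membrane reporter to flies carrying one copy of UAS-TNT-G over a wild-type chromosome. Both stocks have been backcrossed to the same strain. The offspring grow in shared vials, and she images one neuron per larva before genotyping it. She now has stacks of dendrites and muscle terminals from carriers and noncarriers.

The analysis begins with asking what the comparison animals express. Many toxin experiments rely entirely on IMPTNT-V, an inactivated construct that may keep some activity and, on limited evidence from one cell type, can slightly alter branching. A subtle effect can then disappear because both groups have moved together. Such experiments need an added reporter-only group.

Here, the noncarriers inherited a wild-type chromosome. They express the driver and reporter with no toxin protein of either kind, so the ordinary two-group comparison answers the student's question.

1. Trace the stacks with the genotypes concealed. Use cells that can be distinguished from their partners across the midline, so that every branch belongs to a known neuron.

2. Record dendritic and terminal branch points as separate outcomes. Toxin expression can raise one count and lower the other, which would make a combined total misleading.

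3. For each outcome, calculate T − R, where T is the carrier mean and R is the noncarrier mean. To obtain its standard error, divide each group's variance by its number of larvae, add the two values, and take the square root. The confidence interval is the difference plus or minus this error multiplied by the appropriate t value.

4. Judge the interval against the smallest change of biological interest. An interval tightly enclosing zero indicates little effect, whereas a wide one leaves the matter unsettled.

5. Verify that the reporter is comparably bright in both groups, since fine processes are easily overlooked in dim cells.

The student can report each difference, without adjustment, as the overall effect of the toxin transgene on that part of the arbor. Explaining it by a loss of neural activity would be a further claim. That would call for a matching experiment with the potassium channel Kir2.1, because interference with vesicle traffic could restrict axon growth directly.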